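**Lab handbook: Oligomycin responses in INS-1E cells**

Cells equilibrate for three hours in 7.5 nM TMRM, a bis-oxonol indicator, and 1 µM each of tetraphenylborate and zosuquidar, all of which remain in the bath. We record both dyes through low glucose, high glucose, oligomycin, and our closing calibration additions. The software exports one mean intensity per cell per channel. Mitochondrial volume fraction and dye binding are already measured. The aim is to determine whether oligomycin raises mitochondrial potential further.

Use the whole-cell means and calibrate them as usual. Oligomycin can create a false hyperpolarization in quench-mode rhodamine 123 recordings, where it dims mitochondrial fluorescence that the analysis assumes is constant. At 7.5 nM, TMRM is not quenched, so that problem does not apply.

1. Subtract background from both channels, because light from outside the cell distorts the estimate of dye uptake.
2. Keep the existing cell outlines. Mitochondrial fluorescence is part of the intended signal here, so there is no need to isolate nuclei.
3. Calibrate the bis-oxonol channel using the potassium steps and final complete depolarization. Glucose changes plasma membrane potential, which also affects TMRM uptake.
4. Apply the kinetic redistribution model with the TMRM decay recording, volume fraction, and binding values. The dye moves slowly, so raw brightness does not convert directly to millivolts.
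5. Compare calibrated potentials before and after oligomycin, and report a further increase in magnitude as hyperpolarization. A flat response suggests that potential was already near its maximum and does not establish that ATP synthesis was absent.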